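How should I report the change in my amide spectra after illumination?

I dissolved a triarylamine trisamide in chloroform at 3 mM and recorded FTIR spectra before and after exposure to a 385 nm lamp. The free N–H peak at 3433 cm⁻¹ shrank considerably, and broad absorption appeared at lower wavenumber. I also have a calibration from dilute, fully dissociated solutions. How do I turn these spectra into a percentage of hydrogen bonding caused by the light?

Best answer: You can obtain only an upper bound. Light oxidises triarylamines in chloroform, and the radical cations also deplete free N–H absorption. A few percent of radicals can alter the spectra of several times as many molecules, apparently through mixed-valence association with neutral partners. Subtracting the radical percentage therefore fails.

Calculate α = 1 − A/(cℓε), using the free N–H area A, total concentration c, path length ℓ and integrated molar absorptivity ε of dissociated neutral molecules. Report "X% before irradiation and at most Y% afterwards, with R% radicals", measuring R promptly by EPR against TEMPO.

Next, record a time series. Bands near 3200 and 1566 cm⁻¹ indicate oxidised species, despite resembling red-shifted amide bands. If N–H loss tracks the 1566 cm⁻¹ band, 820 nm absorption and radical content, oxidation may explain it.

Claim assembly only if the 3290 and 1655 cm⁻¹ bands outgrow a dark control of equal age and thermal history, and scattering agrees. These assignments rest on limited evidence, so check them against your own kinetics.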